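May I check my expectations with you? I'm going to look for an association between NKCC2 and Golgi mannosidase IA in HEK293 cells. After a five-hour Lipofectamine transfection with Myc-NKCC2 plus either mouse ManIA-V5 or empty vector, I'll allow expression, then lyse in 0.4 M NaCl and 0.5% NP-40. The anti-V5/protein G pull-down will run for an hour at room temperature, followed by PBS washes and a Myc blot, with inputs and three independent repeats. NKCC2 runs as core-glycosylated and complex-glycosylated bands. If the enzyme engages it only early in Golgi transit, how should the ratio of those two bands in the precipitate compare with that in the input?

The prediction follows from where each band is made. NKCC2 carries high-mannose glycans in the ER and on arrival in the early Golgi, where ManIA trims them. It becomes the slower, complex-glycosylated form only after further processing in the medial and trans Golgi. Mannose trimming changes the mass very little, so NKCC2 engaged by ManIA should still run with the core band.

One concern is that overexpressed ManIA-V5 could aggregate or stick to a large membrane protein like NKCC2. The empty-vector control tests sticking to the antibody and beads, but not to the bait itself. To erase the predicted pattern, however, indiscriminate binding would have to supply most of the recovered NKCC2, and lysis in 0.4 M salt with NP-40 makes that less likely. Preferential sticking to immature protein is harder to exclude, but it would push the ratio in the same direction. It therefore limits what you can claim about endogenous binding without changing your expectation.

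The two proteins could also meet after lysis, during the hour at room temperature, giving ManIA access to mature NKCC2. That would need appreciable binding in a dilute lysate, and complex glycans lack the alpha-1,2-linked mannoses that the enzyme recognises. I would expect at most a minor contribution.

You should therefore see a clearly higher core-to-complex ratio in the precipitate than in the input. The likeliest blot has both bands in the input, mainly or only the lower core band in the anti-V5 precipitate, and little or nothing in the empty-vector precipitate. Compare against the input from the same ManIA co-transfection, using unsaturated exposures, because extra ManIA may itself alter NKCC2 maturation. This pattern would support association before complex glycosylation, although the band alone cannot distinguish the early Golgi from the ER.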